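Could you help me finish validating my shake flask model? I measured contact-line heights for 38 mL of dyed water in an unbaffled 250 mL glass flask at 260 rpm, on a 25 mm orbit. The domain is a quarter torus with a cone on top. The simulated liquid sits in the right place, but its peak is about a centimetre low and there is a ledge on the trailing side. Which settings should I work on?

Most people would lower the contact angle first, then adjust surface tension or refine the mesh to capture the water film. Expect little from any of those. Your quarter torus ends vertically while the cone leans inward, so they meet at a kink. Despite displacing the wall by under a millimetre, this can depress crest and tail by up to roughly 15 mm and create a ledge like yours.

Start by checking whether the ledge lies at junction height. Then measure the widest inner radius R, corner radius r and cone angle α from vertical. Redraw the arc with a sweep of 90° + α, and attach the cone at radius R − r(1 − cos α), height r(1 + sin α).

Rerun with everything else unchanged, because the effect's size is established only narrowly and this will isolate it for your conditions. Extract heights at liquid fraction 0.5, sampling 0.05 to 1 mm from the wall and moving inward until the outline settles. The ledge should largely disappear, and the peak should match or fall at most about 3 mm short. Allow the tail more latitude, as it blends into the film.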